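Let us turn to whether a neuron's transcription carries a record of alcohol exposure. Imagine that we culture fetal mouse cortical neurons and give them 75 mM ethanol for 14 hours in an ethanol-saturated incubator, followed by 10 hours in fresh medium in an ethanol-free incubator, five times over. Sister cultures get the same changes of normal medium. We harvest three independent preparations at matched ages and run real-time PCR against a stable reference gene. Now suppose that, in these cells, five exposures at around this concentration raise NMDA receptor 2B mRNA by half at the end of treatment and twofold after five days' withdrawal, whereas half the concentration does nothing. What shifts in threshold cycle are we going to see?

Since half the concentration does nothing, the dose your neurons actually receive deserves a look. Ethanol evaporates readily from warm medium, and in an ordinary incubator a 14-hour exposure could lose enough to matter. Your incubator supplies ethanol vapour, though, which removes most of the driving force for that loss. Provided the reservoir is kept topped up, the medium should stay near 75 mM, and a fall towards 38 mM is unlikely. Repeated medium changes could also affect transcription, but your age-matched sister cultures share that handling.

With near-perfect amplification, the shift is minus the base-two logarithm of the fold change. You should therefore see the receptor 2B threshold cycle come about 0.6 cycles earlier than in controls at the end of treatment, and about 1.0 cycle earlier after five days' withdrawal. The reference gene should stay put for equal input, giving ΔΔCt values of about −0.58 and −1.0. At 90% efficiency, these would be only slightly larger, about −0.63 and −1.08. Both are measurable against technical scatter of roughly 0.1 to 0.2 cycles, with the withdrawal shift the clearer of the two.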